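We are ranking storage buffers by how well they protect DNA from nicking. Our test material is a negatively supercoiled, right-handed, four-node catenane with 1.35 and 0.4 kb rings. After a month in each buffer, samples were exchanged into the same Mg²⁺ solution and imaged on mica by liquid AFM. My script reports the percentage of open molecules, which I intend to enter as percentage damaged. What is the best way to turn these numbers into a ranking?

That ranking could put your most damaging buffer first, because intact catenanes can be the more open ones. With Mg²⁺, small supercoiled DNA sheds most of its plectonemic crossings on landing. Its negative supercoiling still opposes the positive writhe induced by right-handed linking. A nick removes that opposition, letting the large ring fold and gather the crossings together.

Begin by imaging supercoiled and nicked unlinked plasmids in your deposition solution to verify that few plectonemes remain. Then image gel-verified intact and fully nicked catenane standards.

Rescore everything by crossing regions and outgoing branches, allowing open, taut, bow-tie, clustered and unclassified forms. Leave untraceable molecules in the denominator.

If the standards differ clearly, estimate the apparent nicked fraction as (C − C_intact) / (C_nicked − C_intact), where C is the clustered fraction. Rank buffers from lowest to highest, with uncertainty from replicate depositions. Test this interpolation on a known mixture.

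Evidence for the reversal covers only one geometry, and shape may miss nicks in the small ring, so check your best and worst buffers on a gel.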